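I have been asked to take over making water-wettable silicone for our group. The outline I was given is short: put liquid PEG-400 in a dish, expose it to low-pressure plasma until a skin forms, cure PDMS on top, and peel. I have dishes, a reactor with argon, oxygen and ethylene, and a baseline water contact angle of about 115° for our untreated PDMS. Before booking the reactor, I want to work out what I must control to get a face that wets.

A contact angle from such a casting mostly tells me whether the skin survived, and that depends on the depth of liquid beneath it. The skin wrinkles, with troughs reaching some 20–50 μm down. In 20–30 μm of PEG they can probably stand on the floor and bear the silicone. Above roughly 50 μm, I should expect a broken skin and bare PDMS. Simply pipetting enough to cover the dish would give me far too much.

So this is my procedure.

1. I will activate the empty dish in Ar/O2 plasma so that PEG spreads, then weigh it.
2. I will flood the floor with about 0.1 g/cm².
3. I will drain it under vacuum, opening downward at about 35°, for 60 minutes initially. That also degasses it.
4. I will reweigh it. Depth in μm is 10,000 × m/(1.123 × A), with m the remaining grams and A the floor area in cm². I want 2.2–3.4 mg/cm² and will adjust the draining time to get there, remembering that PEG on the walls makes the estimate high.
5. I will apply argon plasma, about 200 nm of ethylene plasma polymer, and argon again, since Ar/O2 alone leaves patches.
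6. I will cast only on a matte, closed skin. A clear or partly cloudy one means draining the next dish longer.
7. After curing, peeling and rinsing, I will measure several spots, hoping for 0–20°, and look for PEG infrared bands near 2860 and 3100–3650 cm⁻¹.

If I get 115°, I must revisit depth before touching the reactor settings. I should also make pieces near the time of use, because strong wetting lasts at least a week but fades over months.

The floor explanation is inferred, and the evidence covers only one setup. If we change liquid or coating, I will try several depths, starting below half the wrinkle height.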